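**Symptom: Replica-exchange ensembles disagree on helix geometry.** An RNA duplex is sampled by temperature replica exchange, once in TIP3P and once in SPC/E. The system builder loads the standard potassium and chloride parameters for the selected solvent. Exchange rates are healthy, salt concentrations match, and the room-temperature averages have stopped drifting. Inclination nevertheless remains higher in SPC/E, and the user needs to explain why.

**Likely cause:** The builder changed the ions along with the water. The K⁺ supplied for SPC/E gathers more at phosphates and in the major groove, despite equal concentration. Further sampling cannot separate these two changes.

**Action:** Rerun each water with the other's ion parameters as a diagnostic, keeping box size and ion numbers fixed. In all four room-temperature ensembles, measure central-pair inclination and count K⁺ within about 3.5 Å of RNA. If both follow the ion set beyond run-to-run noise, assign that share to ions, and only the remainder to water.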